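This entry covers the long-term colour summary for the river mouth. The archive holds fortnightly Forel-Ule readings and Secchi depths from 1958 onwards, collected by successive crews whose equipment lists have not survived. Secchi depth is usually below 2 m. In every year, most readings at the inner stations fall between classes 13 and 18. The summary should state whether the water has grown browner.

Testing the whole record is standard, but can show false browning if early crews used only Forel classes (1-11) and Ule classes (12-21) arrived unrecorded.

1. Look for classes of 12 or more in each year's turbid samples, because periods unexpectedly lacking them would need excluding. Ours reach 13-18 every year, so retain all years.
2. Screen entry errors normally, since transcription slips remain possible.
3. Run a seasonal Kendall test on the complete series, because colour varies with season, and interpret it as usual.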